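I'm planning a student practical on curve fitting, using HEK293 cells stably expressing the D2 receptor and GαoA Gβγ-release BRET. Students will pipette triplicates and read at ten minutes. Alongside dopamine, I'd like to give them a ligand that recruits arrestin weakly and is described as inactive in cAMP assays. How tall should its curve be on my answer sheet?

Your readout sits after an amplifying step, and such signals can top out while the activity driving them is still small. Immunologists meet this when cells lose some antigen-displaying molecules yet stimulate T cells normally, probably because plentiful peptide saturates the response. Here, spare receptors can make up for a feeble ligand, so your students could label it a full agonist.

Pencil in 95–100% of dopamine's maximum, despite the cAMP description. Results vary between labs, so first run it up to 10 µM beside dopamine and aripiprazole. If that weak agonist matches dopamine, add Gαi1 or arrestin measurements to show efficacy. Have any student who claims bias compare dopamine-normalised transduction coefficients, Δlog(τ/KA), between pathways.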